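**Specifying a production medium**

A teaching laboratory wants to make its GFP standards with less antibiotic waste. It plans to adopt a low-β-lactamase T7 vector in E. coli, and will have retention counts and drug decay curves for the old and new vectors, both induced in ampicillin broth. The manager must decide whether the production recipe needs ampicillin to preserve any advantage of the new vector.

The usual reasoning pairs slower drug decay with better retention and declares ampicillin essential. But cultures that all contain the drug cannot reveal what omitting it would cost. For pET15b expressing superfolder GFP in BL21(DE3) in LB, the retention advantage survives its omission essentially intact.

Before fixing the recipe, induce each vector with and without ampicillin, alongside uninduced controls. Sample after six hours and the following morning. Calculate retention as selective colonies over plain colonies, using plates that kill the empty host but fully recover each vector's carriers. For each medium, subtract the old vector's retention from the new one's.

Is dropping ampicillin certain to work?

No. Other hosts, backbones or proteins may differ, which is why you check. Even in the known system, loss is only postponed: most induced cells are plasmid-free by the next day, and yield does not measurably rise.

Keep selection in the starter, since it may contribute to the advantage. If the advantage shrinks in drug-free production broth, keep ampicillin there too. If it holds, leave ampicillin out of that broth.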